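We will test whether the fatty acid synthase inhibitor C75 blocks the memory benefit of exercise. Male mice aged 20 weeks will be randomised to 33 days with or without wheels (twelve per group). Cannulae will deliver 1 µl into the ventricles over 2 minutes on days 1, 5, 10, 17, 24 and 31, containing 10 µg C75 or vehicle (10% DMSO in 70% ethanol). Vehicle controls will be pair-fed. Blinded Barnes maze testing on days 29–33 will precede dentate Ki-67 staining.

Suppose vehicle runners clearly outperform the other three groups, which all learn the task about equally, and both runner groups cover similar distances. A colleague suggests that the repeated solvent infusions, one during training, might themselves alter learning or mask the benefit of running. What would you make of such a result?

The result supports the conclusion that C75 blocks the memory benefit of exercise. The solvent is harsh, but each infusion holds only about half a milligram of ethanol, which disperses quickly, and any local irritation is shared by all four groups on the same schedule, including day 31. Had it masked the benefit of running, the vehicle runners would not have come out ahead. Nor did it prevent learning, since every group acquired the task. Similar distances rule out less exercise as the explanation, pair-feeding accounts for reduced appetite, and the comparable performance of the two sedentary groups argues against general impairment by C75. The drug removed the advantage of running while sparing baseline learning.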